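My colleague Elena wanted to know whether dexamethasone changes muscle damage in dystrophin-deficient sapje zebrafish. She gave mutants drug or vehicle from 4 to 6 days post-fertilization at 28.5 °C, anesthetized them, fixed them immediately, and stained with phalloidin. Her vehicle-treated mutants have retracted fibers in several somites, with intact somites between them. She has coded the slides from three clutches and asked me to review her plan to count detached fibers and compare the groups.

The vehicle-treated mutants already have detached fibers under ordinary rearing conditions, and that makes her direct fixation appropriate.

Fixing straight from the dish misleads when steroid-weakened muscle remains attached, probably because the larvae move too little to tear it. All groups then score near zero, and an hour of awake swimming at 39 °C before fixation can bring out hidden differences. In Elena's fish, everyday movement is enough to cause damage. With both torn and intact somites present, her counts have room to rise or fall. Heating would add another stress and could damage both groups so heavily that a drug effect disappeared.

She should go ahead with the slides she has. She can count curled, retracted fibers over the same somites in every larva, keeping the labels hidden until she finishes. Severity classes should be set before decoding and compared by chi-square test, or an exact test if some classes are sparse. She should also check that the clutches agree in direction. The result can be reported as the effect of dexamethasone on spontaneous fiber detachment.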